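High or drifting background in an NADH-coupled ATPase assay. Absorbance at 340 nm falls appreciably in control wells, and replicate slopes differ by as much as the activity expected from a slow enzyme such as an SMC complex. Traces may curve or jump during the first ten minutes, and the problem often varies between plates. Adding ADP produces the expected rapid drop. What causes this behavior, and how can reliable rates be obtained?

The likeliest cause of early curves, jumps and plate-to-plate variation is physical: temperature equilibration, bubbles and a changing meniscus. The rapid response to ADP shows that the coupling system works. Prewarm the plate and reagents, use one master mix, reverse pipette, and spin briefly. Use a clear seal and avoid edge wells to limit evaporation. Preincubating the mix with ATP for 10 to 15 minutes also clears contaminating ADP, which causes an initial drop.

A steady decline after that suggests contaminating activity or NADH breakdown. To distinguish these, run wells with and without ATP, each with and without protein. ATP-dependent loss without protein implicates the coupling enzymes or other reagents, so change lots. Protein-dependent loss without ATP suggests an NADH oxidase, requiring further purification. Loss with neither calls for fresh NADH and a pH check, since acid destroys it. Neutralize ATP and PEP stocks too. Jumps that also appear at 400 nm indicate bubbles or aggregates.

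For reliable rates, fit 30 to 60 minutes of linear data in triplicate, subtract matched storage-buffer blanks from the same plate, and calibrate with NADH at the same volume. Aim for at least three times background, and confirm that the rate scales with enzyme and falls with an ATPase-dead mutant. If the signal remains marginal, switch to malachite green or radiolabeled ATP.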